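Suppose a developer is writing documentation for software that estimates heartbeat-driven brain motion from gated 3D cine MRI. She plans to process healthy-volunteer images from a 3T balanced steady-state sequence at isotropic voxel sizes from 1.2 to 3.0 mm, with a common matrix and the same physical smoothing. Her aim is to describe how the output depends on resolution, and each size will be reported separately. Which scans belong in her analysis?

Sub-voxel movement changes image intensities, and the algorithm infers displacement from those changes. An estimate therefore depends on both the movement and its sampling. For 3D q-aMRI of the human brain, voxels coarser than about 1.8 mm give larger estimates despite matched processing, which misleads when mixed resolutions are pooled or interpreted as physiology.

Here, for each subject and region, the quantity wanted is shift(v) = estimate(v) − estimate(1.2 mm), where v is voxel size. Dropping coarse scans would discard the very effect being described. She should include every size and report each separately, as planned.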